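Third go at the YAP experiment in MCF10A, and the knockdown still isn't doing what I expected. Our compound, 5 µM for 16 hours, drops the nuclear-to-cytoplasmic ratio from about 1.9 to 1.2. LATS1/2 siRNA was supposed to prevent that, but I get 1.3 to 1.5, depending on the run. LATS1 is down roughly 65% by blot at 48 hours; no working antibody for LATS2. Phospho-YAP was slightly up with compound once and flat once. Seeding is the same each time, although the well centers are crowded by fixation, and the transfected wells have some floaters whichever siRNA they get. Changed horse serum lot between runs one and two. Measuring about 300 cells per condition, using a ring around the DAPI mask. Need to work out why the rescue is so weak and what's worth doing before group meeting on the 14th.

My best bet is that too much LATS activity remains. A third of the LATS1, plus possibly untouched LATS2, can be enough to phosphorylate YAP. Next comes crowding, which pushes YAP out of the nucleus and makes rings overlap neighboring cells. The compound could also act partly independently of LATS, but these data can't establish that. Floaters with every siRNA suggest transfection toxicity, so try less lipid and change the medium after six hours. Stay with one serum lot.

Start with your existing images. Compare cells at similar local density, exclude rounded ones, and check that the rings sit in cytoplasm. For each run, compare the drop from vehicle to compound within each siRNA. If knockdown raises the vehicle baseline too, even your small rescue may just be an offset. If it doesn't increase nuclear YAP in crowded vehicle cells, it is probably functionally inadequate.

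Before the 14th, do qPCR for both LATS1 and LATS2, aiming for about 80% knockdown, and order independent siRNAs now in case. Then run one experiment with control and LATS1/2 siRNA, each with vehicle, compound for 2 and 16 hours, and latrunculin B (about 1 µM for an hour) as a LATS-activating control. Fix at 72 hours after transfection. Seed fewer cells and rest the plate at room temperature for 20 minutes to reduce central crowding. Blot parallel wells for phospho-S127 and total YAP at one to two hours, since 16 hours may miss the peak.

If knockdown blunts the latrunculin response but not your compound's, a LATS-independent mechanism becomes credible, and I'd look at cell spreading and actin. If it blunts neither, try a LATS1/2 inhibitor such as TRULI at around 10 µM, which is also worth ordering now.

For group meeting, show the three runs separately, as each is one replicate. You can say that the compound lowers nuclear YAP and that LATS dependence is unresolved.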